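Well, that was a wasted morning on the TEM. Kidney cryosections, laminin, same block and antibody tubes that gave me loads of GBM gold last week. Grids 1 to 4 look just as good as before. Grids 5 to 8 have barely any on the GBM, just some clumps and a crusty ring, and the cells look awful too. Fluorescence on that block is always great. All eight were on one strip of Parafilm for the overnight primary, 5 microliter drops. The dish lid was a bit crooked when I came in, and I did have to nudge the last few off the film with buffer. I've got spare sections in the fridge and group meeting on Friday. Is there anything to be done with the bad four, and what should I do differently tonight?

Those four almost certainly dried out overnight, and that damage is permanent. Use grids 1 to 4 for Friday and label spares tonight.

1. Line the dish with wet filter paper, seat the lid properly and seal it with Parafilm.
2. Use 15 to 20 microliter drops at the same dilution, away from the dish edge. If antibody is short, an hour at room temperature on small, covered drops usually works.
3. Keep the dish level and away from fans or heat, and keep the section side wet during every transfer.

In the morning, each grid should still float freely on a rounded drop. Any that are stuck down aren't worth scope time. Photograph the good four first, so your slides don't depend on the repeat.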